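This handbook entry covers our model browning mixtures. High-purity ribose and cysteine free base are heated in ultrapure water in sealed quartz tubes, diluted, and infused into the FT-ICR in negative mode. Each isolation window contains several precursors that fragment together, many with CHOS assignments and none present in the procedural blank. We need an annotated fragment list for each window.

1. Check which elements went in. A symmetrical CHOS peak can hide unresolved P, Cl or F ions when the sample contains those elements, and their losses must then be searched before filtering. Ribose, cysteine and water supply none, so proceed normally.
2. Recalibrate on CO₂ and H₂O losses, because their masses are predictable.
3. Assign formulas with CHNOS, because that covers the possible reaction products.
4. Keep fragments that are subformulas of a precursor, because losses must come from its atoms.
5. Report formulas without claiming structures, because isomers share a mass.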